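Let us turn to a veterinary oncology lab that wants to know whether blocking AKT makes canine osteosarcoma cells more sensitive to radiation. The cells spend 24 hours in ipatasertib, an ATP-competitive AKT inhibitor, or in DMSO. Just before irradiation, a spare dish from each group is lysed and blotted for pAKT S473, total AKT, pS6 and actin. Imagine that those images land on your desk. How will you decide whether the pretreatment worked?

Most of you would divide pAKT by total AKT and distrust any lane where total AKT looked faint. That assumes the drug leaves the amount of its target alone. Yet many hours with this class of inhibitor can lower AKT protein, as can happen with capivasertib at 25–50 µM for a day. You could end up rejecting a dish because the drug worked. And if AKT halves while pAKT stays put, your ratio doubles.

So begin with about three independent pilots at your dose and duration, with replicate vehicle dishes and antibodies that recognize the dog proteins. Measure viability alongside. Add pPRAS40 or pGSK3β, because S6 reports on AKT only indirectly.

Next, judge loading by actin or a total protein stain. When everything fades together, suspect underloading, degradation or dying cells.

Then treat each band separately. Its fold change is band over loading control in treated cells, divided by band over loading control in vehicle.

Now see which way pAKT moves. Usually it goes up, even though the kinase is inactive with drug bound. However, GSK690693, from the same class, reportedly sends it down in some cells. We do not know whether the drug or the cell explains that, so let your pilot set the expectation. If an expected rise is missing while pS6 falls, ask whether AKT loss has hidden it.

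After that, choose cutoffs from your treated samples and the scatter among vehicles. There is no standard amount of AKT loss to look up. Make sure that treated pilots pass and that one vehicle compared with another fails.

Finally, write down the rule before collecting radiation data. A batch passes if downstream phosphorylation is reduced and loading is even. Total AKT may drop, but it does not have to. Remember that passing does not prove that a high dose alters radiation sensitivity through AKT alone.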